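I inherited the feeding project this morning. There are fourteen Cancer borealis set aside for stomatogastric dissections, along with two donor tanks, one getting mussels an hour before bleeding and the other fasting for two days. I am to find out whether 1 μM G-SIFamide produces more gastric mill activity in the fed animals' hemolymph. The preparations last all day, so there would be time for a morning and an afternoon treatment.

I cannot use that afternoon slot for the comparison. The morning's peptide in hemolymph would leave the gastric mill circuit desensitized for hours, and checking pyloric acceleration would fool me because that response persists. Opening with 10 μM in saline would do the same damage.

I will draw lots, seven ganglia per donor tank, and give each a single hemolymph challenge. I will compare their fractions of rhythmic segments, recognizing the rhythm from inferior cardiac bursts of a second or longer. Demanding tidy lateral and dorsal gastric alternation would make me miss real episodes.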